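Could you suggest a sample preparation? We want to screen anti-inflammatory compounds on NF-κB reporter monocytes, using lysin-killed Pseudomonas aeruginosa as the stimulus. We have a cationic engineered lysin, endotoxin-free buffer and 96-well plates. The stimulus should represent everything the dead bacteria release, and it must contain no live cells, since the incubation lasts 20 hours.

Be careful how you meet that last requirement, because it invites a separation. Removing something unwanted also removes whatever is attached to it or behaves like it, and the remainder then understates the original. Chemists meet this when they precipitate protein from serum: metabolite signals come out weak, probably because some metabolites ride into the pellet on the proteins.

For you, the tempting separation is a 0.22 µm filter. A positively charged lysin may gather lipopolysaccharide, cell wall and DNA into clumps that are held back with the bacteria. Your compounds could then have no response left to inhibit. The clumping is unproven and the evidence is narrow, but filtering this kind of supernatant can abolish its NF-κB activity.

Let the lysin do the sterilizing. Pilot a dose and time on washed bacteria, trying 1 mg/mL first. Plate 100 µL with residual lysin neutralized, and accept the batch only if nothing grows overnight at 37°C. If colonies appear, treat harder or use fewer bacteria. Then resuspend the unfiltered lysate and add 20 µL to 180 µL of monocytes, with antibiotics active against your strain. Run a filtered portion beside it for comparison, but screen against the unfiltered material.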